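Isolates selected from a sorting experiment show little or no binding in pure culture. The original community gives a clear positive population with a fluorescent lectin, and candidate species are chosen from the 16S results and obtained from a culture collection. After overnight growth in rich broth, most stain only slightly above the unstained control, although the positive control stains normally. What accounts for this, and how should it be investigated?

Most likely, the cultured cells don't display the glycan that was bound in the community. With the positive control working, there are three main explanations:

- The collection strain differs from the one sorted. Capsules, O antigens and other surface glycans vary within species, which 16S cannot resolve. Test several strains, ideally from the original sample.
- Overnight growth in rich broth suppresses or masks the ligand. Compare exponential and stationary cells, plates, and a medium resembling the source habitat. Inspect histograms for a bright minority, which suggests phase variation.
- The candidates were not the true binders. Low counts, contaminants and mixed aggregates can all create apparent enrichment. Favour taxa that are abundant in the positive fraction, consistently enriched over the negative and scarce in blanks, and check that filtering hasn't discarded major ASVs.

Recheck the sequencing analysis first, since that costs nothing. Sorting can lift rare binders above the detection limit, so keep a separate, unscored list of taxa undetected in the input but recurring in positive fractions. If scarce in blanks and negatives, they are worth testing in pure culture, since even apparent skin or environmental contaminants may bind specifically. Confirm that a competing sugar blocks community and isolate staining, and examine sorted cells for clumps.

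The most informative experiment is then to sort live positive cells onto suitable agar and stain them at first passage beside the collection strains. If only fresh isolates of the same species bind, strain differences are likely. If binding fades with passage or changes with medium, suspect expression.

Should nothing bind in culture, combine FISH with lectin staining of the original sample, where cells may also carry host glycans such as mucin.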